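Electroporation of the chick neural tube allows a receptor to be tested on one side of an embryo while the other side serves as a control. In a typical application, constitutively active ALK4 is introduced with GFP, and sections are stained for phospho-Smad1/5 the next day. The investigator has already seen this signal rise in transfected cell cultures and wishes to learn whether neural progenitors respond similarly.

Dorsal progenitors already carry BMP-driven phospho-Smad1/5, and BMP receptors share Activin type II receptors with ALK4. Excess ALK4 may sequester these and lower staining, an effect that quiet cultures conceal. Estimate the surviving BMP contribution separately from ALK4's own output. Compare the two sides dorsally for loss and more ventrally for gain. Then electroporate additional type II receptor, alone and with ALK4. Restoration supports titration, although enhanced ALK4 activity remains an alternative. Suppression must be checked in each tissue and is less likely where type II receptors are abundant.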